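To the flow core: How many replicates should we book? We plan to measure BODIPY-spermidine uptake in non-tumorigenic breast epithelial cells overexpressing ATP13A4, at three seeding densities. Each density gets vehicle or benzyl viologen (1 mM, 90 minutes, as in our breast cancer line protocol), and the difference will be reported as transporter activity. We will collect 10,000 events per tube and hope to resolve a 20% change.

Reply: The replicate number depends on the size of that difference, and yours relies on an inhibitor borrowed from another cell line. When uptake takes several steps, a drug can lower it without touching the transporter. Cells that handle the earlier steps differently may then ignore the drug.

Polyamines are thought to be endocytosed before ATP13A4 pumps them into the cytosol, and benzyl viologen may act upstream of the pump. That explanation is unproven, but the drug does lower native uptake in a breast cancer line while leaving overexpressers like yours as bright as vehicle. Your subtraction would put activity near zero, however many tubes you ran.

Please book a pilot first, using the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG. Pretreat at 10 µM for 30 minutes, add 1 µM probe for two hours, wash and read. Run parental cells, wild-type overexpressers and the catalytically dead D486N mutant, each with and without drug. Include a viability stain, because overexpressers are sensitized to MGBG.

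Only the wild-type signal should fall appreciably. Since the block may be partial, calculate activity and replicate numbers from wild-type vehicle minus mutant vehicle, and keep MGBG as your blocking control at each density.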